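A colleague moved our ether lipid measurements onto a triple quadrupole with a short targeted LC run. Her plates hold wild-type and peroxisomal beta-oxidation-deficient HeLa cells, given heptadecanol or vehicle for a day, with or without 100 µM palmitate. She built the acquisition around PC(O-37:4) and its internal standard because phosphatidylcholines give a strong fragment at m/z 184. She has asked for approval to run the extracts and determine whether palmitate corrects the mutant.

The acquisition needs a phosphatidylethanolamine (PE) marker before it runs. Palmitate leaves labeled ether phosphatidylcholine (PC) unchanged in such mutants even while restoring their ether PE almost completely. It also markedly depresses labeled ether PC in wild type. This happens in the cells, so changing instruments cannot remove it.

She should add transitions for PE(O-39:7), a few supporting labeled ether PE species, and PE(14:0/14:0), making sure that this standard is spiked in. After confirming that both markers are abundant and grow with labeling time, she should calculate (marker area / class standard area) × standard amount / mg protein. Subtracting the matched wells without heptadecanol gives synthesis in arbitrary units.

Rescue means that the mutant's own PE(O-39:7) value rises, and its extent should be read against wild type both with and without palmitate. PC(O-37:4) remains a separate secondary result. Adding the channels together would shrink the fold recovery and pull down the wild-type reference.

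This behavior is documented at only one dose and time, so she should check it in both channels.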